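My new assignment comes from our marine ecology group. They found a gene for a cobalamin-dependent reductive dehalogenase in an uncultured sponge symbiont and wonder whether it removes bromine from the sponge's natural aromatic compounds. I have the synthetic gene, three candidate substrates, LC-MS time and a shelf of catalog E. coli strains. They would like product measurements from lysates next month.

Most people would reach for pET and BL21(DE3). With this enzyme family, that could leave me with barely any activity and a false negative. Lacking a strain engineered for iron-sulfur assembly, I'll start with trc in DH5α, which can be far more productive even with only its own B12 transport.

I'll also request pRSFDuet carrying btuCEDFB. It is tempting to dismiss a T7 plasmid in a strain without the polymerase, but this high-copy one may buy me twice the cobalt loading and activity.

My cultures will grow in rich medium with air, receiving 1 µM hydroxocobalamin at OD600 0.4–0.6. Once they hit 0.8–1.0, I'll chill, flush with nitrogen, add iron and cysteine, and give them 1 mM IPTG for a night at 15 °C. Lysis and assays, with titanium(III) citrate and methyl viologen, will be oxygen-free.

The evidence is too slim to guarantee this for a sponge enzyme. I'll first compare product per amount of cells using a known dehalogenase, matched plasmids in both hosts and an empty-helper control. Then I'll check the new enzyme's cobalt occupancy before trusting any blank.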